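How large is a muscle's response to one vesicle of transmitter? Physiologists usually measure tiny spontaneous potentials to find out. At hyperexcitable fly synapses these give too high a value, probably because several vesicles discharge at once. Whenever a detected event has hidden contributors, too much is ascribed to one.

**Worked case**

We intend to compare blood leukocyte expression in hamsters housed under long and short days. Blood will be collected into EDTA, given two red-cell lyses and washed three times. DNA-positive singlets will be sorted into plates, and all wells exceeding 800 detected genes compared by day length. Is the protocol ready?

A sort event, like a spontaneous potential, may have a second contributor. A reticulocyte adds no nucleus but plenty of globin RNA, which would inflate the leukocyte's apparent haemoglobin expression and dilute everything else. Unequal carryover could then be read as a seasonal response.

Mouse blood handled this way can yield globin in some two-fifths of passing wells, probably through co-sorting. The hamster rate must be measured, so begin with a pilot plate that includes no-cell wells. Plot each well's mean log-normalised expression of the adult globin genes. A uniform background shared by empty wells would suggest free RNA, whereas separate tiers would suggest cellular passengers. If tiers emerge, keep identifiable leukocytes with sufficient non-globin reads and enter tier as a covariate.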